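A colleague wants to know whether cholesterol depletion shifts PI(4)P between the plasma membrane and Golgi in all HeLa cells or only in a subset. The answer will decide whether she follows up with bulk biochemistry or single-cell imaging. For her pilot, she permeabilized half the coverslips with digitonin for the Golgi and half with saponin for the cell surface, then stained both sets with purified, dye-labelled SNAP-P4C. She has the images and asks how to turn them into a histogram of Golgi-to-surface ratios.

A histogram made from these two sets would misrepresent the variation between cells, because each numerator and denominator would come from different cells treated with different detergents. A cell with plenty of PI(4)P everywhere could pass for one that had shifted it to the Golgi.

Her design comes from antibody staining, where each detergent reveals mainly one pool. Recombinant SNAP-P4C labels the plasma membrane, Golgi and endosomes in the same cell under the conditions below. Her saponin images may already show internal pools, but she should repeat the pilot with the complete recipe and markers for all three compartments.

1. Add 4% paraformaldehyde and 0.2% glutaraldehyde in PBS, prewarmed to 37°C, and leave for 20 minutes at room temperature.
2. Rinse twice, then quench for 20 minutes in PBS with 50 mM ammonium chloride.
3. Transfer to ice and wash in cold buffer (10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂, pH 7.2).
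4. Incubate on ice for 45–60 minutes in that buffer with 5% BSA, 0.5% saponin and 500 nM probe.
5. Wash three times in cold buffer.
6. Post-fix in 2% paraformaldehyde for 10 minutes on ice and 10 at room temperature, then quench, rinse and mount.

For each cell, she should divide background-subtracted mean Golgi intensity by the corresponding plasma membrane intensity, using masks drawn from the markers. Those values make her treated and control histograms.

The ratio is a relative index, since equal detection across compartments has not been shown, and the evidence for simultaneous staining is mostly qualitative. Before choosing her follow-up, she should treat separate coverslips with GSK-A1 or PI4KIIIβ-IN-10 at 100 nM for 30 minutes. The first should raise the ratio by depleting surface signal, and the second should lower it by depleting Golgi signal.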